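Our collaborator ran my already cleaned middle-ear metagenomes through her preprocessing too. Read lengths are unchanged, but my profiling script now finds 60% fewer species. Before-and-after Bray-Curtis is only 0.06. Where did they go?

Most likely they were rare species that slipped below your detection threshold when her pipeline removed more reads as human. A Bray-Curtis of 0.06 on relative abundances means the missing species together held at most about 6% of the profile. Unchanged lengths only argue against trimming.

Run seqkit stats -a on both versions of a few samples, comparing read counts and Ns, and ask for her step-by-step logs.

If counts fell, suspect stricter human filtering first, especially Bowtie2 --very-sensitive-local with mates unpaired. It discards whole reads on short matches and can more than halve richness even in cleaned data, at least with Sylph. Test this by running your files through her host step alone, then with default end-to-end settings, and profiling both.

Middle-ear samples are mostly host, and leftover human reads can produce false species, but strict filtering can also remove bacterial reads, so either list could be better. Low-complexity filtering, deduplication or subsampling could also do it, with identical counts across samples giving subsampling away. If counts held but Ns rose, she masked reads, and any subsampling in your script now wastes its quota on them. Drop those reads first. If neither changed, check whether renamed reads or split files make your script skip input.

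To decide which list to trust, BLAST some discarded reads from ten lost species. Human or repetitive hits support her filtering, as do losses of reagent contaminants seen in your blanks. Convincing bacterial hits spread across a genome mean real signal was lost, so relax that step or keep your original files for analysis. Either way, compare richness using one pipeline at equal usable microbial depth.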